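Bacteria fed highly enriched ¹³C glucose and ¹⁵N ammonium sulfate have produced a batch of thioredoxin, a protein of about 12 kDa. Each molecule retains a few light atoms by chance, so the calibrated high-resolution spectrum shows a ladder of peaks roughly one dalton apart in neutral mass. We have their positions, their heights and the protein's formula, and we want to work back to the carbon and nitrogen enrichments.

The natural first try is editing the abundances in isotopicdist, but consider the accuracy required. Each light carbon subtracts 1.0033548 Da and each light nitrogen 0.9970349 Da. Only 6.3 mDa distinguishes them, so fitting both demands 1 ppm matching, whereas that shortcut can miss by over 15 ppm. Instead, follow how molecules form. Independent probabilities p and q multiply while masses add, giving each nominal mass an abundance P = Σpq and centroid M = Σpq(m₁ + m₂)/P. Repeat over all atoms, as emass does. Since the shortcut's error is poorly characterized, check either program at 100% against summed heavy-isotope masses.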